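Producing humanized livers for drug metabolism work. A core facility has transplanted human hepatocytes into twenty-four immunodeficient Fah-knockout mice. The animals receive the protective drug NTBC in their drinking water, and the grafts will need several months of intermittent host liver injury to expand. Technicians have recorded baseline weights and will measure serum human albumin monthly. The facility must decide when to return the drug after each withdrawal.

Use ordinary weight-guided cycling. Withdraw NTBC, weigh the animals regularly, and restore the drug when an animal reaches the weight-loss threshold in the approved protocol, or sooner if it looks ill. Let it recover before withdrawing again. Follow graft growth with serum human albumin, and confirm it at the end by staining liver sections for a human marker.

The host species decides this choice. In Fah-deficient rats, complete withdrawal can kill in roughly ten days, and weight loss does not reliably follow the liver enzymes ALT and AST. Waiting for the scale therefore tends to rescue rats too late, and they need a fixed, previously calibrated alternation of reduced and full doses.

These recipients are mice, which typically survive one to two months without NTBC. Their slower decline leaves time to notice weight loss and reverse it, so the customary procedure is workable. The facility has no reason to import a rat timetable or spend animals calibrating one. Its usual clinical checks and humane endpoints apply throughout.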